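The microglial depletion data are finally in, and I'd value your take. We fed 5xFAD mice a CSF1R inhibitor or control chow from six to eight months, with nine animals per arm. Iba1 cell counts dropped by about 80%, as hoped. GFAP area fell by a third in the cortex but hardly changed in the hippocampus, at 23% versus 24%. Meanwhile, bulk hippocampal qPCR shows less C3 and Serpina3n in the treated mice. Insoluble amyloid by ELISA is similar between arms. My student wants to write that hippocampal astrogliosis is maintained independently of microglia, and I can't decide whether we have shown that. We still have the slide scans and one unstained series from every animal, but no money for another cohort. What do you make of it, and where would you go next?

I don't think you have shown independence. Hippocampal GFAP coverage persisted, but lower C3 and Serpina3n suggest that part of the reactive state does respond to treatment. Area is an insensitive measure there, because healthy hippocampal astrocytes already express plenty of GFAP. Also, a fifth of the microglia remain, and survivors in 5xFAD mice tend to cluster at plaques, where they could still drive established gliosis.

Start with the scans. Check depletion separately in cortex and hippocampus, since poorer hippocampal depletion could explain the contrast. Then measure GFAP intensity, if the scans are unsaturated and comparable, and examine the plaque-rich subiculum separately. Keep the mouse as the unit, test the treatment by region interaction, and put a confidence interval on that one-point difference to see how large a reduction you can exclude.

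A flat total can also hide opposite GFAP changes around and between plaques. This may not apply in your mice, so check by size-filtering the same thresholded masks and reporting clustered and total coverage by subregion. Start with objects of at least 1400 µm², confirm that this keeps clusters and drops isolated astrocytes, and fix the cutoff before comparing arms.

I would spend the remaining series on GFAP, C3, Iba1 and a plaque dye such as methoxy-X04, piloting the panel on spare tissue and staining both arms together. Working blind, measure C3 within astrocytes near plaques, say within 30 µm of the edge, and farther away. This addresses what bulk qPCR cannot, namely which cells changed. If C3 stains poorly, try Serpina3n, or use RNAscope if the tissue was stored suitably.

Less astrocytic C3 with unchanged GFAP would support an altered state despite stable coverage. C3 persisting mainly beside surviving microglia would suggest residual signaling, though compare similarly sized plaques, since plaques attract both cell types. Unchanged astrocytic C3 throughout would point toward another cellular source or a difference between RNA and protein. The dye also checks for changes in plaque structure that ELISA would miss, and shows whether the GFAP clusters sit on plaques.

None of this needs another cohort. For now, your student could write: “CSF1R inhibition from six to eight months reduced cortical GFAP coverage and hippocampal C3 and Serpina3n expression, without a detectable change in total hippocampal GFAP coverage or insoluble amyloid.”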